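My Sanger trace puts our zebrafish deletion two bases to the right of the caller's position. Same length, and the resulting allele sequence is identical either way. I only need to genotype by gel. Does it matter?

No, it doesn't matter. If the resulting sequence is identical, they are the same deletion. A short repeat at the breakpoints lets the gap be placed in more than one position, and callers usually report the leftmost.

For the gel, put your primers at least 30 bases clear of either end. Aim for a product in which the deletion removes about 10% or more of the length, and run small products on 3% agarose. If the deletion is under about 10 bases, use a product of around 100 bases on 10 to 12% polyacrylamide.

Include a wild type and a known heterozygote. An extra, slower band in heterozygotes is usually just heteroduplex.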